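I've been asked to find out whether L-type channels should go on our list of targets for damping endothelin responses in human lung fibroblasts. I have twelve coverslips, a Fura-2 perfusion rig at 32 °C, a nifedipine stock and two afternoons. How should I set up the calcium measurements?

Any answer by subtraction assumes the inhibitor does just one thing. If it also moves something else feeding my signal, I'll charge both effects to its target. In dendrites, blocking N-type calcium channels actually increases calcium, because coupled potassium channels open less and the spike widens. Here, a drug-induced rise could lift my baseline or drain stores, shrinking the endothelin response, and I'd nominate the wrong target.

And nifedipine can raise calcium by itself in lung fibroblasts, even at 1 µM, though the evidence is thin. So I'll start with 50 mM KCl replacing NaCl, then endothelin. If only endothelin works, L-type involvement is unlikely. If both work, I'll image fresh cells for two minutes without drug and right through ten minutes of nifedipine, with vehicle runs to match. Any drug-evoked rise means switching to an unrelated blocker and testing that alone too.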